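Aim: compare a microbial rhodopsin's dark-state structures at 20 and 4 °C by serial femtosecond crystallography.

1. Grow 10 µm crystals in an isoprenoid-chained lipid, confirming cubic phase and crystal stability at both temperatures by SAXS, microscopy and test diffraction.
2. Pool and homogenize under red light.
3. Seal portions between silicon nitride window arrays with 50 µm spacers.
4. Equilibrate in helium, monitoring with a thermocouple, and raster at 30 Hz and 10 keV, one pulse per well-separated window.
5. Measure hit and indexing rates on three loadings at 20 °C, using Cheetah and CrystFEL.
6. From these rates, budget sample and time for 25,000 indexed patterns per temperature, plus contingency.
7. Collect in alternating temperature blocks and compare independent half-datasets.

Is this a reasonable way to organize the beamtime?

Because rates measured at 20 °C will set the budget for both temperatures, I am looking for anything that makes the cold sample behave differently. The lipid is my first candidate. Ordinary monoolein can leave the cubic phase on cooling, but isoprenoid chains resist that transition, and both phase and diffraction are being checked at each temperature. Cooling may still stiffen the material, which would matter in an injector. Here the crystals are already fixed between windows, so hit rate should mainly reflect loading density, which pooling evens out.

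Helium could dry an exposed mesophase and change its structure, but these portions are sealed. The dry atmosphere also discourages condensation on cold windows. Silicon nitride contributes little background, and 50 µm spacers leave room for 10 µm crystals without crushing them. Some crystals could align against the windows, although the stiff surrounding lipid should keep most suspended in varied orientations.

The red light deserves a pause, since some microbial rhodopsins absorb into that region. Under an ordinary dim, deep-red safelight, excitation should be slight, and loading and equilibration allow typical photocycle intermediates to decay. Longer-lived light adaptation would require appreciable absorption, and nothing stated suggests an unusually red-sensitive protein. Homogenization could warm or fracture crystals, but it precedes the split, and any loss of diffraction would appear in the measured indexing rates.

The X-rays themselves generate heat and radicals and may rupture a window. However, femtosecond diffraction largely precedes the damage, and using each well-separated window once protects later targets from both exposure and local drying. If, as a rough illustration, one pulse in ten gives an indexed pattern, each dataset needs about 2.3 hours before chip exchanges. The three pilot loadings will replace that guess, while contingency can absorb modest differences in cold indexing.

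I would go ahead as planned. I am fairly confident that the risk of the warm measurements seriously underestimating the cold sample or time requirement is low.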